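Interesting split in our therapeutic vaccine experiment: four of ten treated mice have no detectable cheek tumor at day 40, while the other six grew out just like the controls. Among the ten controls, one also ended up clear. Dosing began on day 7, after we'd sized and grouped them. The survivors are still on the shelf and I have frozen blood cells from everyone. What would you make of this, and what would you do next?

This could be a real all-or-none response, but four of ten versus one of ten is inconclusive (two-sided Fisher's p is about 0.3). The clear control suggests that some tumors fail to establish or regress unaided.

First ask whether the clear mice ever had tumors. If you sized with calipers, day 7 readings can't tell you: they include cheek muscle, so even 100 mm³ can be almost no tumor, and matched groups can hide unequal take. Check the individual curves, since growth well beyond that range followed by regression is more persuasive. Look for clustering by cage or injection order too.

Next, test everyone's blood by tetramer staining or peptide ELISpot, blinded, using tetramers if cells are scarce. Stronger responses in the four would suggest variable priming, so work on delivery or boosting. Similar responses in the six would point toward unequal take, or to antigen or MHC I loss or local suppression, which you can examine in any saved tumors. Practice the thaw on spare cells.

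Watch the five survivors to around day 60 to 90, then, with protocol approval, rechallenge in the flank alongside age-matched naive mice. Protection shows memory, although vaccination or tumor exposure alone can produce it.

The deciding experiment is a repeat with an adjuvant-only arm, randomizing tumors confirmed by imaging, such as CT with automated left-right comparison. Without imaging, randomize everyone on a fixed day and compare later absolute volumes and tumor-free rates. Detecting 40% versus 10% clearance with 80% power takes roughly 35 mice per group. If it holds, add CD8 depletion.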